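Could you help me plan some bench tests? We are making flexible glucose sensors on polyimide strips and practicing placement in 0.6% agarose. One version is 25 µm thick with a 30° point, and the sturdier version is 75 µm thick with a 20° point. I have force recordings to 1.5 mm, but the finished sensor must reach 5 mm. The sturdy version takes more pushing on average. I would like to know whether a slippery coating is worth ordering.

Hold the order until you know how the gel breaks. Over short distances, sharp, thin tips usually open straight cracks with almost level force. Thick tips can open conical cracks and squeeze the gel ahead, making force climb at least tens of times faster. Friction also produces a climb, so average force cannot tell you which remedy you need.

1. Make a provisional prediction from angle and initial contact length, which is the thickness for your pointed strips. The thin version should crack straight. The sturdy one is near a boundary and could go either way, despite its narrower point.

2. Pilot both to the full 5 mm, and pick a load cell that comfortably exceeds the largest force. Predictions at that depth are extrapolations, and even a sharp probe's force can grow severalfold.

3. Fit each trace before puncture to get Ki and afterward to get Ke, then calculate φ = Ke/Ki. In short insertions, values under about 0.3 suggest straight cracks. Higher values could mean cones or friction. Sort the runs before averaging, and look for switches partway down.

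4. Film insertions using DiI at 2 mg/mL in ethanol, which enters cracks but leaves intact gel unstained. Allow a few seconds for staining. Compare actual penetration with stage travel, because a tip making cones falls well behind.

5. Record force during withdrawal, where a substantial pull suggests friction or adhesion. Also compare bare and lubricated strips. Lubrication can remove most of the peak force, but it might alter the crack too, so film both conditions.

If you see cones, try a thinner tip. If you see straight cracks and strong drag, pursue the coating. You may need both.

Findings vary among labs, so let your own pilots test these expectations. Tissue may also fracture differently from a gel of equal stiffness, so avoid choosing the final sensor on phantom force alone.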